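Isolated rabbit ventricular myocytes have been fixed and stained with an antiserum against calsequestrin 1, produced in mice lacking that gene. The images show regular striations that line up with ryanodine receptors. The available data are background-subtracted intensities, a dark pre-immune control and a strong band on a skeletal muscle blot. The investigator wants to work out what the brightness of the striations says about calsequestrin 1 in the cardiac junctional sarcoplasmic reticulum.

Fluorescence records bound antibody, whichever protein holds it. Let T be the abundance of calsequestrin 1, P that of its paralog calsequestrin 2, and r the serum's relative reactivity toward the paralog. Assuming linear binding with scale factor k, the signal is

S = k(T + rP).

The target's share is therefore

f = T/(T + rP).

Reading brightness as target requires rP to be much smaller than T. We cannot set r to zero merely because the host expressed calsequestrin 2. Tolerance can fail, though how often is unknown. Pre-immune serum predates the relevant antibodies, and alignment with ryanodine receptors is expected of either protein.

Abundance is thus decisive. The paralog supplies most of the signal whenever T/P falls below r, and f approaches zero as T does. Since calsequestrin 2 is the main cardiac form, bright striations need not contain any target. The procedure follows from these terms.

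1. Estimate T and P in these rabbit myocytes. Blot for both, with skeletal muscle as a positive control. Load 25 µg of lysate and initially 2–8 ng of each purified standard on every blot, adjusting to span the sample signals. A missing band sets only an upper limit.

2. Test whether r exceeds zero in tissue containing both forms. The target band must vanish in its knockout. A surviving band that fades in the paralog heterozygote and vanishes in the paralog knockout demonstrates cross-reaction.

3. Remove each term in fixed cells, where r may differ from its blot value. Stain matched normal, target-null and paralog-null cells identically, substituting verified knockdowns if needed. Signal at T = 0 is not target, and its disappearance with P identifies it.

4. Lower r by adsorption against purified calsequestrin 2 and revalidate, or, if T is undetectable, use skeletal fibers instead.

Pending these checks, the images establish only that the serum labels junctional sarcoplasmic reticulum.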